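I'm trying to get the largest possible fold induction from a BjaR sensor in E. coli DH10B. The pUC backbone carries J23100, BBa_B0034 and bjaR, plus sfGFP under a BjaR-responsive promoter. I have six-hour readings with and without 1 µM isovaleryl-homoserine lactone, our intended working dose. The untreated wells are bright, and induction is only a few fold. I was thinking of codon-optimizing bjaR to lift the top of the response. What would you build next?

I would make far less BjaR. With that promoter, ribosome-binding site and copy number, it is probably in enormous excess, activating the reporter without ligand while holding down induced output. Making more could worsen both problems.

First confirm that knocking out bjaR removes the background. If it does not, investigate the reporter promoter and readthrough. If it does, replace the activator's BBa_B0034 with BBa_B0033, nominally 1% as strong, and make another version that also has an inefficient start codon. Leave sfGFP translation alone. Expect several times less leak and possibly a few times more induced signal, though the gain may differ in your strain.

Run full dose responses for all three and fit corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here b is baseline, a is plateau, c is dose, h is the Hill coefficient and EC50 is the half-maximal dose. Choose the highest S(1 µM)/b with a baseline distinguishable from autofluorescence. EC50 will rise, but your dose accommodates values up to about 50 nM.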